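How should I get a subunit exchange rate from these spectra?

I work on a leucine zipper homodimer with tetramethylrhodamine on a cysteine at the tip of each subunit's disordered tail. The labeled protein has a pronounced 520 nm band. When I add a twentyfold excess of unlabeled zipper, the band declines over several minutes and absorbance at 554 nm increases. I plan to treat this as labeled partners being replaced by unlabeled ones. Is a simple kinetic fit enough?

Fit the baseline-corrected 554 nm trace to A(t) = Aend − ΔA·exp(−kt), recording long enough to define the plateau. The fitted k is your observed exchange rate, and the half-time is ln(2)/k. Your interpretation is sound, because a labeled subunit paired with an unlabeled one has no second dye to stack against.

The stacking band becomes a poor guide to separation when short-tethered dyes are wedged in a tight, rigid bundle. There, opening can give them the freedom to align, so the band may grow as the sites move apart, and homo-FRET anisotropy is the better measure of proximity. Your labels sit on disordered tails and have that freedom from the outset. You have no need for the extra measurements.

Run the ordinary kinetic checks. Add buffer alone to account for dilution, look for systematic residuals, and repeat with twice as much unlabeled protein. If k is unchanged, that supports exchange limited by dissociation, and you can report it as the labeled dimer's off-rate under those conditions.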